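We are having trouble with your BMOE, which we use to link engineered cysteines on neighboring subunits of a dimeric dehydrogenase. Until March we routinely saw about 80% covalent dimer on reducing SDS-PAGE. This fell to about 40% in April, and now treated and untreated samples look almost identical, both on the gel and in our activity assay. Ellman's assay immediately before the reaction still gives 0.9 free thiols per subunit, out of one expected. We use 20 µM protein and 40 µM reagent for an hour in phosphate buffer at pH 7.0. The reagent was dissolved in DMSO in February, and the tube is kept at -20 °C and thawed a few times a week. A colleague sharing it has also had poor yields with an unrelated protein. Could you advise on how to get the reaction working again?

Your BMOE stock has most likely hydrolyzed. DMSO absorbs water with repeated opening, which fits the gradual decline and your colleague's results. Your thiols and reaction conditions look fine.

- Warm solid BMOE to room temperature before opening, and dissolve it at 10 to 20 mM in fresh anhydrous DMSO just before use.
- Compare new and old stocks under your usual conditions, quenching with 10 mM DTT. The new one should restore about 80% dimer.
- If both fail, try an unopened vial, since the powder may also have taken up moisture, and check that your buffer is free of reductant.

Store the solid desiccated. If you need to keep solutions, freeze tightly sealed single-use aliquots for short periods.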